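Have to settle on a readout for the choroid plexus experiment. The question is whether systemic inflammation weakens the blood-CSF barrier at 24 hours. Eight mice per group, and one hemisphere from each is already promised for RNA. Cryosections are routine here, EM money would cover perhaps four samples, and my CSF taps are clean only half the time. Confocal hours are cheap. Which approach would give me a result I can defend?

I would use confocal imaging of tracer leakage on cryosections, with junction staining as support. Staining alone can't establish a leak, four EM samples can't support a comparison, and your taps would leave about four mice per group.

At 24 hours, give lysine-fixable 3 or 10 kDa fluorescent dextran intravenously, starting around 0.5 mg per mouse, and allow 15 to 30 minutes, identically timed for all. Skip perfusion, bisect the brain, take the RNA half, and fix the other overnight in 4% PFA. Plexus capillaries are normally leaky, so stromal signal only confirms delivery. Measure tracer beyond the junctions, at the apical surface and adjacent ventricular wall, relative to stroma.

Pilot this on two or three spare mice per condition, because ventricular tracer can wash out. On neighboring sections, measure occludin and claudin-1 continuity in z-stacks. Use four to six sections per mouse, scored blind, and report one value per animal.

Tap every mouse just before collection anyway, with a blood contamination cutoff set beforehand. CSF-to-plasma fluorescence in the clean samples gives independent confirmation. If the pilot shows poor tracer retention, make junction continuity primary and claim altered junctions, unless the CSF also supports leakage.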